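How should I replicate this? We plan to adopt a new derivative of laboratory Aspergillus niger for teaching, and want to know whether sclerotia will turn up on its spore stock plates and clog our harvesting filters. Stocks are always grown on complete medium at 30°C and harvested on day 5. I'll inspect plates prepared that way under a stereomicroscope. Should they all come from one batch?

Looking for a structure under just one comfortable regime can badly underestimate what an organism can do, because its trigger may be missing. Well-fed Syrian hamsters, for instance, can sit in the cold for months before hibernating, whereas food shortage brings it on sooner. Similarly, laboratory A. niger looks barren on ordinary plates but makes abundant sclerotia on malt extract agar with 1% Triton X-100.

Your derivative may well have that hidden capacity, but it cannot change your answer. You are asking what appears on your stock plates, and those are exactly what you will inspect.

Keep the usual medium and harvest day. Use about three independent batches, with several plates each, treating the batch as the replicate. Check the colony margins on day 5, then harvest and filter normally.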